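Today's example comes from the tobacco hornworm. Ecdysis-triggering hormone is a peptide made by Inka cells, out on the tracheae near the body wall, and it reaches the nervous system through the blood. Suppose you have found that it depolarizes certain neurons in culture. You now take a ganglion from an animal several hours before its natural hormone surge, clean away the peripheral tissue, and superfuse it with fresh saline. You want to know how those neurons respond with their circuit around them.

Whenever we move from a dish to tissue, we should ask whether the tissue already supplies the substance we plan to add. With nitric oxide, for example, neighboring cells may release enough to hold a response at its ceiling. A perfectly good dose then appears useless, and we would need to shut down production and try that dose again before blaming the circuit.

Now, where does our hormone come from? It comes from the Inka cells, and we left those behind in the dissection. The surge has not happened, and saline has replaced the blood. This ganglion has no supply that could saturate the response. We can therefore do the ordinary comparison, with no pretreatment to suppress production.

Begin by identifying the same cell type that you cultured, using animals at the same developmental stage, since sensitivity to this hormone changes around the molt. Desheath the ganglion to help the peptide get in, and wait for a stable recording.

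Next, measure the potential between spikes and apply the concentration you used in culture. Measure again at fixed times, identical in both preparations and late enough for a slow peptide effect to develop. Subtract the starting potential from each later reading. Give other ganglia vehicle alone, so that you know how much the voltage drifts.

Finally, compare the responses directly. If they are similar, the culture result carries over. If the ganglion response is smaller, consider poor access, opposing synaptic input or a change that culturing produced in the cells. Test a suspected input with a selective antagonist or by hyperpolarizing the presynaptic neuron. Be wary of cadmium and low-calcium saline, because they also alter the recorded cell's own currents.

Either way, you may report what you measured as the response of a ganglion going from essentially no hormone to your chosen dose.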